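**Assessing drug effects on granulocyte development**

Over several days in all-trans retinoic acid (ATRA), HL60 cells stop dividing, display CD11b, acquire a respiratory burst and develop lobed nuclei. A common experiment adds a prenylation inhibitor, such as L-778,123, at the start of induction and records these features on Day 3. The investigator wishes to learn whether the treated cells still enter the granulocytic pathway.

Answer this question from granulocytic transcripts. Cells kept in L-778,123 can induce them strongly while showing little surface CD11b, a weak burst and almost no nuclear segmentation. Several familiar assays may therefore point to a block because the drug interferes with the very features they measure. Cell counts invite the opposite error, as the inhibitor arrests growth by itself.

Begin with four cultures, giving them no treatment, inhibitor alone, ATRA with vehicle, or ATRA with inhibitor. Prepare the last two in duplicate. After 24 hours, wash one of each pair and return it to fresh medium containing neither agent. One day of 5 µM ATRA is enough to drive differentiation. With less, verify that the washed vehicle culture matures, and resupply ATRA to both washed cultures if it does not.

On Day 3, check viability and perform RT-qPCR for ITGAM, which encodes CD11b, and for ITGB2 and JAML. Ideally, include genes that ATRA represses or does not affect. Confirm that the reference gene is stable, since maturing cells contain less RNA and express ribosomal genes more weakly. Subtract the reference Ct from each target Ct to get ΔCt, and subtract the untreated ΔCt to get ΔΔCt. The fold change is 2^(−ΔΔCt).

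Differentiation is proceeding if the panel mirrors the ATRA control and lies far above untreated and inhibitor-only values. Reserve the word "block" for viable cells in which this induction fails as well. No numerical boundary has been validated, so compare partial effects with the spread among independent experiments.

Finally, assay surface markers and burst in washed and unwashed cultures, noting nuclear shape separately. Washout lets markers and burst develop even though lobes remain absent. This supplies the functional evidence that RNA lacks, while RNA from continuously treated cells shows that the program was not merely paused.

These observations concern one inhibitor in one cell line, and disrupted vesicle trafficking is an inferred explanation. Surface CD11b is still a reasonable screen for other compounds, provided negative results are checked by mRNA whenever trafficking might be disturbed.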